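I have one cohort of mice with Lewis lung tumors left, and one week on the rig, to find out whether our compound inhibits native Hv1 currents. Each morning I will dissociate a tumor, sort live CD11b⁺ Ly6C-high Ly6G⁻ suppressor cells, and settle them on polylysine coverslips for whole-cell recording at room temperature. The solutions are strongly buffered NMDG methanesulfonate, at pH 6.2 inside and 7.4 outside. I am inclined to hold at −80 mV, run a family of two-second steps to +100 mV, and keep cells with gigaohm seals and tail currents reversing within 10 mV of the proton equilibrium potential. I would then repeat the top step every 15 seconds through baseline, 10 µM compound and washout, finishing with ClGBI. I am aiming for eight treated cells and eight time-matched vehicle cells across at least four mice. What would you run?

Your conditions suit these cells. That is true of the solutions, at least, but the voltage protocol assumes a sturdy cell with a sizable current. Does this population provide either? The answer comes from a small body of experimental evidence, as general principles do not give it. These monocytic cells tend to yield less than 100 pA, and they appear to cope badly with repeated two-second steps. With tails that small, ordinary leak drags reversal toward zero, so genuine Hv1 would probably fail your cutoff. Setting the tail amplitude beside the leak in an early recording is a quick check.

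I would abandon the reversal cutoff and keep stable cells whose outward current falls and recovers when you briefly acidify the bath. From −80 mV, deliver a two-second ramp spanning −60 to +150 mV every 15 seconds. Subtract each sweep's linear leak, fitted below threshold, and follow the current near +145 mV through baseline and compound at pH 7.4. Compare the remaining fraction with vehicle, and apply ClGBI last because it washes out slowly.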